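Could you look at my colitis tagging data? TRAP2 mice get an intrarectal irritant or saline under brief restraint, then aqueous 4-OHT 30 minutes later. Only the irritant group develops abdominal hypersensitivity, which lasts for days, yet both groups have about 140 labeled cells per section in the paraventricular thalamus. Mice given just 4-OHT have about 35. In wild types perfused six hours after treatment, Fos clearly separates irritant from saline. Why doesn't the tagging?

You're most likely tagging the restraint and intrarectal procedure, which strongly recruit the paraventricular thalamus. The CreER they induce lingers for hours, so dosing at 30 minutes captures that shared response, whereas your six-hour Fos reflects activity after the saline mice have settled. The 35 cells with 4-OHT alone argue against leak or the injection as the main source.

1. Delay 4-OHT until about five to six hours after instillation, keeping the dose and formulation unchanged. The best delay for this region is uncertain, so pilot three and six hours with three or four mice per treatment, and include 4-OHT-only controls. Choose the delay at which saline counts approach 35 while irritant counts stay high, even if another labels more cells. Late dosing favors sustained activity and may miss neurons that respond only at first.
2. Reduce the shared stress. Habituate mice to handling and injections for about five days, and leave them undisturbed in their home cages around tagging. Brief isoflurane can replace restraint, but it induces Fos here too, so avoid it if you can and keep the delay either way.
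3. If saline counts fall but the groups still match, check that you're comparing the same anterior and posterior levels as in your Fos experiment, since averaging could hide a regional difference.

The quickest check is Fos in wild types 90 minutes after treatment. Similarly high counts in both groups would support the timing explanation.

If same-day tagging still fails, try 24 hours, when the mice remain hypersensitive, after confirming that Fos still separates the groups then.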